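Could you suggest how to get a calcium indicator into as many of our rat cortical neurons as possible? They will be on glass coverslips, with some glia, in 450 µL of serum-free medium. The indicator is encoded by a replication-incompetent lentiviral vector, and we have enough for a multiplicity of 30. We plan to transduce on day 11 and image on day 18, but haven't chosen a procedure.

Start with what the cells will have built around themselves in eleven days. Any agent that must cross a thick outer layer tends to underperform, and the shortfall is easily accepted as the sample's natural limit. In protein analysis, a brief acid treatment that serves several bacteria yields far fewer identified peptides from Staphylococcus aureus than beating with beads does, possibly because the wall is incompletely opened.

Maturing neurons lay down a hyaluronan-rich mesh with pores that can be narrower than your vector. This is probably why vector alone misses transducible cells, which would be invisible in your recordings.

Digest the mesh as you transduce. On the day, make bovine testicular hyaluronidase at 90 U/mL in complete medium. Reduce each well to 300 µL minus the vector volume, add 150 µL of warm stock, and follow with vector. The resulting 30 U/mL improves coverage without detectably increasing death, but don't go higher. Wait at least 48 hours before changing medium. Since hyaluronan influences synapses, compare calcium activity with and without enzyme, and reduce or omit it if activity changes.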